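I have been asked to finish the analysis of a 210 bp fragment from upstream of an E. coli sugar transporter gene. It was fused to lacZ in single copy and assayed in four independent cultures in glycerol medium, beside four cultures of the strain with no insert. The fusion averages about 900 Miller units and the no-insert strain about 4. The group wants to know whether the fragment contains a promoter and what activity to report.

Before subtracting, I should consider whether the no-insert strain is a good enough zero. It can mislead when a fusion lies within a few-fold of it. Inserted DNA may shift the background, for example by reducing read-through, and a shift of a few units can conceal a promoter worth a few units. In that range I would need the same fragment with its −10 elements disabled by point mutations as my baseline.

This fusion reads 900, however, which is more than two hundred times the control. Even if the insert abolished the background completely, my answer would move by 4 units, or less than half a percent. That could not change the conclusion, so making mutants to refine the baseline would be wasted effort.

I will do the ordinary subtraction, 900 − 4 = 896, and take its standard error as the square root of the sum of the two squared standard errors. My report will say that the fragment has clear promoter activity of roughly 900 Miller units in glycerol medium.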